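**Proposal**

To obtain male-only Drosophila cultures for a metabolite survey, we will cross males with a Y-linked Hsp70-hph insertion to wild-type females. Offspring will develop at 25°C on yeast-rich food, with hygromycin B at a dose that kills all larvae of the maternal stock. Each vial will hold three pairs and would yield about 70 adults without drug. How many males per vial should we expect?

**Review**

One might fear contamination by daughters, but they inherit no resistance and your dose is lethal to non-carriers.

My concern is that the plan asks an inducible gene to work with no inducer. Only basal expression is then available, and its adequacy depends on both the product and the gene's surroundings.

Your sons must survive on that basal supply. It can suffice for G418, puromycin or blasticidin resistance while failing for hph, probably because too little is made. The heterochromatic Y could reduce it further. Treat 35 males as a ceiling, and expect that you may get far fewer, although the loss at your site has to be measured.

Add 30-minute shocks at 37°C on days 1, 3, 5 and 7 after setup. First compare heated and unheated vials over several doses and vehicle, four vials each, with non-carriers alongside. Pick the lowest dose that eliminates females while preserving the male count of the matching vehicle vials, and use that count as your forecast. If heat would confound the metabolite survey, switch to nptII with G418 and calibrate that insertion in the same way.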